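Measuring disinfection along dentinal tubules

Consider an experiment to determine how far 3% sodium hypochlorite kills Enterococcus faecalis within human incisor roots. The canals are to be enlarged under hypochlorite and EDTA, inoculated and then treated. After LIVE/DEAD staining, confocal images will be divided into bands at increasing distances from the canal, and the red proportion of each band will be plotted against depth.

The red in such images comes from two sources. Propidium iodide labels bacteria with damaged membranes, and dentin exposed to hypochlorite and EDTA itself appears red after staining, with or without infection. Counting both as dead cells exaggerates disinfection.

Judging from example images, the background covers intertubular dentin near the canal, then fades and narrows to peritubular dentin farther in. A red profile that declines with depth is therefore not proof of a killing gradient.

Sound design begins by enlarging the canals under saline. The smear layer is removed with sonically activated 17% EDTA, and ultrapure water completes the preparation, leaving dentin that bacteria still colonize.

Hypochlorite given as the treatment also introduces background, so uninfected incisors must receive identical treatment, staining and imaging. No standard rule separates the signals, but a reasonable first approach is to estimate and exclude the control signal band by band. The incisor experiment should thus use saline-prepared roots, plot killing only where bacterial red can be distinguished, and assess the remaining depths by culturing dentin samples.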